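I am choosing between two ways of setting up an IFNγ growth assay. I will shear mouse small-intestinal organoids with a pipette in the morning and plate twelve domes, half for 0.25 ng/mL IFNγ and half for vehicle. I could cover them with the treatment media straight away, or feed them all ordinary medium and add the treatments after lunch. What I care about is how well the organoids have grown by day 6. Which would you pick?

Pick the afternoon, provided that at least 90 minutes have passed since you plated the last dome. When IFNγ arrives within about five minutes of shearing, a dose that these organoids otherwise tolerate can reduce the number that establish. You would see less tissue on day 6 and could easily blame slower growth. With your cultures and concentration, a 90-minute gap avoids that drop in numbers.

Count the fragments in each dome and cover it with 450 µL of ordinary medium. After the gap, add 50 µL of medium containing 2.5 ng/mL IFNγ, which gives 0.25 ng/mL in the well. Give the controls 50 µL of vehicle medium at the same time, and use the same interval in every repeat. At the end, score the size of living organoids as well as how many formed per fragment.

You will miss whatever IFNγ does to newly broken fragments, which would matter if you were studying establishment or acute injury. Your interest is later growth, so plate in ordinary medium and dose after lunch.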